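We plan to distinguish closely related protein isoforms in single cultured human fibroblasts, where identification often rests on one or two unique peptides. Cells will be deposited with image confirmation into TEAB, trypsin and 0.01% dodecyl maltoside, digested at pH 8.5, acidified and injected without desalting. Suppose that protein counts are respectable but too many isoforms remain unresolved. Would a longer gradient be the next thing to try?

Missed wells are the first suspect in most disappointing single-cell runs, but your images will account for those.

More telling is that your answer hangs on particular peptides, while the preparation leaves some residues chemically uncontrolled. Anything that stays bonded to a partner, or picks up oxygen, no longer weighs what the software expects. Better separation can't correct that, and protein totals conceal it because other peptides stand in.

The vulnerable residue here is cysteine. Its peptides can be missing from unreduced digests, probably for those reasons. An isoform whose distinguishing peptide contains one would seem beyond your instrument's reach even when there is enough of it.

I would therefore change the mix before the gradient. Add fresh dithiothreitol (DTT), with 1 mM as a starting point, and continue to omit alkylation. The idea is that DTT keeps cysteines reduced during digestion and acid takes over afterwards, so bring the wells promptly to about pH 2 and hold them cold. Pairing 1.5 ng/µL Lys-C with 3 ng/µL trypsin should also reduce missed cleavages. Remove fixed carbamidomethylation from the search, since it would hide what you recover.

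The benefit hasn't been consistent across labs. With the proteases held constant, compare no DTT against 0.5, 1 and 2 mM on one plate, randomizing injections and leaving match-between-runs off. Count both cysteine precursors and resolved isoforms, and keep the smallest dose that gives the full gain without costing other identifications.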